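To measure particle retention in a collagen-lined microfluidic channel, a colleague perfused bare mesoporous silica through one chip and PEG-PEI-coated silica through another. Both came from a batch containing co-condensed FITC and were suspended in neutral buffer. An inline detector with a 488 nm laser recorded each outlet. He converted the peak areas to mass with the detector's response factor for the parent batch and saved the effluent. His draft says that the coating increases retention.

Reusing the parent batch's response factor is the natural first move, but it could produce this conclusion with no extra retention at all. PEG-PEI adsorption can cut the fluorescence of such particles to somewhere around a fifth to a twentieth. Coated particles could pass the detector and mostly go uncounted. A positive zeta potential offers no reassurance, because it does not describe conditions around the embedded dye.

The size of the effect is poorly established across materials and buffers. He should bypass the chip, inject equally washed formulations at the same silica concentration and gain, and obtain his own brightness ratio, R = (coated − blank)/(bare − blank).

For the mass balance, he should make a dilution series from each inlet suspension in running buffer. These standards, the blanks and the saved effluents all need overnight rocking in 1 M NaOH to dissolve the silica. After reading them offline at 490 nm excitation and 520 nm emission, he can calculate (signal − blank)/slope with the matching series and multiply by effluent volume. Any leaked dye will also count as recovered material.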